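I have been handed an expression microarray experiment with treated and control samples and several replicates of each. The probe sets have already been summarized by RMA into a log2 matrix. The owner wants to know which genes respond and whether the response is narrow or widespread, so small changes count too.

Small changes are where I could most easily be fooled. RMA may leave skew that depends on intensity, especially if up- and down-regulation are unequal. Between groups, it can generate most of a significant list. Among replicates, it inflates variance and buries true effects.

So I will look before testing. I will plot M, the difference of group means, against A, their average, and overlay a lowess line. I also need each array plotted against a reference r, the per-probe-set mean with the top and bottom quarters trimmed. If everything lies along zero, I can simply test. A slope, arch or S, particularly one lined with significant genes, calls for correction.

For that I need one set of stable genes shared by all arrays, since a curve through every gene might absorb real biology. I will remove control probe sets, leaving N rows, rank them within each array, and calculate each row's rank variance across all arrays. Then I will discard the most variable (N − 5000)/4. Three more rounds bring me to 5,000. I must re-rank every round, because strong responders push unchanged genes out of position.

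For each array's values x, I will compute M = x − r and A = (x + r)/2, then fit lowess f(A) to those 5,000 with span 0.25. Interpolating to every probe set gives corrected values x − f(A).

Each curve should track its invariant points. If coverage is patchy, I will widen the span toward 0.5 and watch the ends. I won't shrink the set to a few hundred, which makes fits erratic.

After confirming flatter plots and reduced average replicate variance, I will test and compare the lists with and without correction. This assumes plenty of unchanged genes throughout the range, and it neither recovers uniform shifts nor fixes gene-specific batch effects. Support is limited to Affymetrix data and simulations, so I would check important disputed genes by qPCR.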